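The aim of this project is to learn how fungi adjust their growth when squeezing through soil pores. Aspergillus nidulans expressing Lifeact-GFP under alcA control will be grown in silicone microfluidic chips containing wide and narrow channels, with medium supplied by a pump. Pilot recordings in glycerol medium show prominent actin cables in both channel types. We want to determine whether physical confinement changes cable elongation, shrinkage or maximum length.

Marker expression will be calibrated before channel widths are compared. Glycerol permits enough Lifeact production to stabilize cables, making them roughly three times too long and six times too slow to elongate. Sharing that medium between groups does not cancel the error, because stabilized cables may respond differently to confinement. The pilot recordings will therefore be excluded.

Hyphae will instead be grown overnight at 28°C and imaged in minimal medium with 2% threonine and 0.01% glucose, an inducer and repressor combination that expresses less Lifeact than glycerol does. Support for this recipe is slim, and perfusion replenishes glucose, so neighboring concentrations will be tested in the chips. We will adopt the weakest signal that allows tracking, then fix inoculum, flow and growth time.

Wide channels should show normal tips and 2–5 µm cables changing length at about 0.4–0.6 µm/s. A separate GFP-tropomyosin strain on 2% glycerol will help reveal residual slowing.

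Movies will run for 40 s at 200 ms intervals. For in-focus cables, we will calculate length change over time for each phase, note length before disassembly and compare widths within each chip.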